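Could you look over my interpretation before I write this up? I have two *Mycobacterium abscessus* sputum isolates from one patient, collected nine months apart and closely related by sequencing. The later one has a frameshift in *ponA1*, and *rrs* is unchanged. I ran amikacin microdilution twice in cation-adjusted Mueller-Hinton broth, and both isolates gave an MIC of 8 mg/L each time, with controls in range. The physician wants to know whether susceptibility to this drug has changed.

Go ahead and report no detected change. An unchanged broth MIC is unreliable when the drug is durlobactam, because PonA1 loss can produce a large rise on agar that barely registers in liquid. You tested amikacin, which acts on the ribosome, and that finding gives no reason to abandon its standard broth assay. Your later-to-baseline ratio is one, the result repeated, and the controls passed. Apply your usual amikacin breakpoints and issue the report. The frameshift does not call for an agar retest to answer this question.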